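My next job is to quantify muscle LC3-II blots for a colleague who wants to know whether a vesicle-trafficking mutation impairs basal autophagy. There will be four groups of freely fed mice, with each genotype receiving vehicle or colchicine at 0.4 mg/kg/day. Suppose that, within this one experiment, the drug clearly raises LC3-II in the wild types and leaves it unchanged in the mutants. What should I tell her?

An unchanged band makes me ask whether the assay could have shown flux at all. Most of the time colchicine works in fed muscle, but that isn't consistent between labs, so I always look at the wild types. When they stay flat too, the comparison tells me nothing, and after technical checks I would consider fasted groups.

In this case the wild types respond, on the same diet and in the same experiment. The control has done its job, and I can read the mutants in the normal way.

I'll normalize each LC3-II band to its loading control, then take the colchicine mean minus the vehicle mean for each genotype. To compare those two increases directly, I'll test the genotype-by-treatment interaction, counting each mouse as one observation.

Nothing here calls for taking food away. That would burden the animals and answer a question about induced autophagy that she hasn't asked. I'll keep the fed design and tell her that this pattern points to impaired basal flux in the mutants.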